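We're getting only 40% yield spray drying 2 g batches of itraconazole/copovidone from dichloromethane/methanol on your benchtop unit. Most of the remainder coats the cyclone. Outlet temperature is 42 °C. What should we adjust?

The likeliest problem is that the particles reach the cyclone still tacky. An outlet of 42 °C is well below the dry dispersion's glass transition, but retained methanol and moisture plasticize copovidone considerably. I'd first cut the feed rate by about a third and adjust the inlet to give an outlet near 50 °C, with drying gas flow at or near maximum.

The deposit is the quickest guide to what else needs changing:

- A glassy or gummy film that needs scraping means wet particles. Alongside the slower feed, reduce the methanol to around 10 to 20% by volume, since it leaves more slowly than dichloromethane. Use dry nitrogen, and in closed loop check that the condenser is reaching about -20 °C.
- Loose, clinging powder that brushes off means static or very fine particles. Ground the cyclone and collector, use a conductively coated cyclone if available, and make larger particles by raising feed solids to about 10% w/w and easing back the atomizing gas.
- A fused layer that worsens as you raise the temperature means thermal softening, which is more likely at high itraconazole loading or with added surfactant. In that case, return to about 40 °C and rely on the slower feed for drying.

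Batch size also counts against you, because the first few hundred milligrams coat the glass almost regardless of how much you spray. At 2 g, 60 to 70% is a reasonable target. If the adjustments don't get you there, try a 5 g batch or a small high-efficiency cyclone, which has less wall area and captures fines better. Check the collector seal too, as a leak there pulls powder back up the cyclone.

Spray pure solvent until the outlet is steady before switching to feed, and vacuum dry the product overnight at about 40 °C. Keep any cyclone scrapings separate until DSC or XRPD confirms they are amorphous and their residual solvent is acceptable.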